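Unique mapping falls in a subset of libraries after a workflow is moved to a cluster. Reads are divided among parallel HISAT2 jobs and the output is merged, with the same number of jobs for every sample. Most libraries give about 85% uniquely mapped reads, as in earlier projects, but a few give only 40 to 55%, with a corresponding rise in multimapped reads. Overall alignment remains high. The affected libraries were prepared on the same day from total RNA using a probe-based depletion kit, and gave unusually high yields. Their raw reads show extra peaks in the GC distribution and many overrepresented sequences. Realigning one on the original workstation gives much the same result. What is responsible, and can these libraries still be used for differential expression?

The cause is almost certainly failed rRNA depletion in that day's preparations. Residual rRNA inflates yield, produces GC peaks and multimaps across rDNA copies, and the workstation result clears the cluster. Confirm by running a million reads through SortMeRNA, then check that day's probes and reagents.

The libraries are often usable. Remove rRNA reads, exclude rRNA genes before normalising, and count what remains assigned to genes, aiming for roughly 15 to 20 million fragments. Keep samples that cluster with their biological group on PCA, include preparation day in the model, and check that conclusions hold without them.

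If counts are low but complexity is good, sequence deeper. If non-rRNA reads are heavily duplicated, or that day coincides with one condition, remake the libraries alongside samples from the other groups.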